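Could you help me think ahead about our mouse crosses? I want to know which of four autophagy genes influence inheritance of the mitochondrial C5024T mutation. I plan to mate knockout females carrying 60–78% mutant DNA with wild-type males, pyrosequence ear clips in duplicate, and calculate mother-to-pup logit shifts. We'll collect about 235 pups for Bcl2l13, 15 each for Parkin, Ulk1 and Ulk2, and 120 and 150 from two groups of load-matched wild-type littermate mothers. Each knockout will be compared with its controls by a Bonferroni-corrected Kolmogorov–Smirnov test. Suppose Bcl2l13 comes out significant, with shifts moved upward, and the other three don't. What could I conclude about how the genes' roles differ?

It would look as though Bcl2l13 restrains transmission of the mutation while the other three are dispensable. But consider what 15 pups can detect. At your corrected threshold, the cumulative distributions must differ by roughly 0.18 with 235 pups, but by roughly 0.43 with 15. Parkin, Ulk1 or Ulk2 could therefore have the same effect as Bcl2l13, or a larger one, and easily miss significance.

You could conclude that losing maternal Bcl2l13 favours transmission, but not that the genes' roles differ. The other three would remain unresolved. To distinguish them, collect comparable numbers from several mothers per genotype and compare mean shifts directly between knockouts, with confidence intervals that account for shared mothers.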